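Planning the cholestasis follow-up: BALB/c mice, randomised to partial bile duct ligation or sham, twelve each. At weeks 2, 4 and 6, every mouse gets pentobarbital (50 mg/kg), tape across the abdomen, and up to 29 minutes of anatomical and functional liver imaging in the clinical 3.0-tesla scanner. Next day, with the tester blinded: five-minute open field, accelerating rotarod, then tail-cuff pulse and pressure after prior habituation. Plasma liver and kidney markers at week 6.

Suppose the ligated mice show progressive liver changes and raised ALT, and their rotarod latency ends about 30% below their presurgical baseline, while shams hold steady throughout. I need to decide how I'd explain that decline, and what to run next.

A 3-tesla field can stimulate the mouse vestibular system, and the scanner is loud, so it is worth asking whether three sessions could impair rotarod performance. To explain this decline, the disturbance would have to last until the next day and affect only the ligated mice. Vestibular effects at this field strength are short-lived, and the shams get the same field, noise, tape and anaesthetic without losing any performance. Scanning is not a credible explanation for a 30% fall.

I'd attribute the decline to the ligation and resulting cholestatic liver injury, and describe it as impaired motor performance. The supporting analysis is the group-by-time interaction in latency, with mouse as a random effect. The imaging arrangements can stay as they are.

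The next question is how the liver disease lowers performance, since rotarod latency depends on strength, endurance and motivation as well as coordination. First I'll use the data already planned, comparing open-field distance and speed, pulse and pressure between groups, and checking whether the mice with the worst liver changes decline most. I'll add bilirubin, bile acids and promptly processed ammonia to the week-6 plasma panel, along with body weight, grip strength and beam walking before the endpoint, and collect liver, muscle and brain.

Weak grip with smaller muscles would point to wasting. Foot slips despite preserved strength, particularly with raised ammonia, would favour a central cause and make brain histology the priority.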